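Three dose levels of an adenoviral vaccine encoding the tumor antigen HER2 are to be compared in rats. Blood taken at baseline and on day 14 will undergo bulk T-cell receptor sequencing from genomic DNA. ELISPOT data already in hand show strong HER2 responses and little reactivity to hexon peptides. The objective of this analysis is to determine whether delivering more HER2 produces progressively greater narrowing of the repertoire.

Each dose level will have its own sequenced empty-vector arm, matched in particle dose, production, route and timing. Raising the vaccine dose also raises exposure to particle proteins and manufacturing residues, so even a clean dose trend cannot implicate HER2. The carrier may account for nearly all the narrowing, and a single-cytokine assay against hexon peptides cannot rule this out.

Libraries will be reduced to a common depth. For each rat, the outcome will be log10(D_after/D_before), with D = exp(−Σ p ln p) over clonotype frequencies p. We will model this outcome on dose, presence of the insert and their interaction. Claims about HER2 will rest solely on differences from dose-matched controls.

The same contrasts will be applied to V and J usage and to repertoire occupancy by clonotypes above 1%, which may be more discriminating. Overlapping diversity curves will not be read as vaccine failure.

Little is known about this background across vectors and doses, so we will estimate it directly and include buffer-injected rats to track procedural effects.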